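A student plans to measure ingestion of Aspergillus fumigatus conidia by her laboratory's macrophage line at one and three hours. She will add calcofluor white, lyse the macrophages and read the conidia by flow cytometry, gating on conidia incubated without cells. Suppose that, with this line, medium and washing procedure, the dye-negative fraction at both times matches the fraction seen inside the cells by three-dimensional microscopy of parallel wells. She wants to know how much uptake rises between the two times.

Question 1. Under what circumstances does an unstained conidium give a false impression of uptake?

Answer. The assay assumes that every conidium outside a cell stains brightly. That assumption fails for A. fumigatus on BEAS-2B bronchial epithelial cells in serum-containing medium, where most conidia read as negative at three hours although none are yet seen inside. Gates drawn on cell-free conidia then greatly exaggerate uptake. Giving the control the same medium and incubation time does not help, since it still contains no host cells. Whether other cell types share the problem is not established, so a macrophage assay needs evidence of its own.

Question 2. Which detail decides whether this student can use her flow readout?

Answer. Her dye-negative fraction agrees with a direct count of where the conidia lie. If many external conidia were staining weakly, the flow value would sit well above the microscopy value. It does not, and the agreement covers the very cells, medium, washes and times that she intends to use. Dye exclusion is therefore a reasonable measure of uptake in her cultures.

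Question 3. How should she carry out the experiment and calculate the result?

Answer. She should set up replicate cocultures for each time, together with cell-free conidia in the same medium. At one and three hours, she washes the cocultures as usual and adds calcofluor while the macrophages are intact, staining the controls in the same way. She then lyses the macrophages by her established procedure, sets the gate on the corresponding cell-free sample and records the conidia. For each well, percent uptake is 100 × dye-negative conidia ÷ all conidia recorded. The mean at three hours minus the mean at one hour gives the rise in percentage points. She should go ahead with flow cytometry as planned and report that difference.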